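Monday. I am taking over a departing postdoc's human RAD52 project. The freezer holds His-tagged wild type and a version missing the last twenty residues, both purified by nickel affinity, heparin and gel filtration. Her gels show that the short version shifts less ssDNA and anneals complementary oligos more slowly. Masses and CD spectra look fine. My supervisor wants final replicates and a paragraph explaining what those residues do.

More replicates would only reproduce whatever mixture is in each tube. RAD52 can assemble into open rings and closed eleven-subunit rings, with matching gels, intact masses and CD spectra. I cannot trust her gel filtration to have separated them. Closed rings can bind something like tenfold more weakly, anneal poorly and get no boost from RPA. Since losing the extreme C terminus can favor closure, this mutant might have perfectly good open rings, just fewer of them.

Few deletions have been examined, and not every lab finds both forms. I need to see what we have.

First, I will load each stock onto Resource S in 25 mM HEPES pH 7.0 plus reductant and elute from 0.2 to 0.6 M NaCl. Open rings should come off first, but both the tag and the truncation affect charge, so I will book EM for class averages. Mass photometry would not tell me whether a ring is open.

Only if both forms are there will I fit two Gaussians to the absorbance trace. Using heights A and widths σ, with peak 1 open, the open fraction is A₁σ₁/(A₁σ₁ + A₂σ₂). That gets reported as its own phenotype.

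For preparative runs, I will pause the gradient at the first peak for five column volumes, then continue. The usual 0.28 M applies to untagged wild type, so I must find our value. Each pool gets its own gel filtration and another exchanger run after storage.

Then comes the comparison that matters: open mutant against open wild type at equal ring concentrations. I will divide monomer concentration by ten, or eleven for closed pools, remembering that this is nominal because rings dissociate on dilution. Alongside the gel shifts, I will anneal 70-mers at about 0.3 nM in magnesium buffer, with and without about 0.3 nM RPA. Using 40-mers would hide stimulation. Excess RAD52 inhibits, so titrations start below one ring per strand.

If the defect disappears, my paragraph will propose that the tail controls ring opening. If it survives, I will test the suspected interaction directly. Cellular claims must wait, since closed rings could be an overexpression artifact.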